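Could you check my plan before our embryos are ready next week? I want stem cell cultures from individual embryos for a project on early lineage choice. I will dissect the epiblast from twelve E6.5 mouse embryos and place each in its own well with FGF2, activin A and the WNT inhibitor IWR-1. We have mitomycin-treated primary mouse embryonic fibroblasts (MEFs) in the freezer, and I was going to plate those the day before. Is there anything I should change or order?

Your embryos are mouse, and primary MEFs are a standard support for mouse epiblast stem cells, so go ahead with what you have.

A similar setup does cause trouble with stage X chicken blastoderm. In FGF2 with WNT inhibitors, most chicken cells differentiate on MEFs, and only about one embryo in ten gives stem-like colonies. For that job you would use the inactivated STO fibroblast line with IWR-1, XAV-939 and 4 ng/mL FGF2. None of that calls for changing a mouse protocol.

1. Thaw your MEFs onto gelatin a day ahead and check that they form an even layer.
2. Remove the visceral endoderm and extraembryonic tissue, then plate each epiblast separately.
3. Keep your usual mouse doses of FGF2, activin A and IWR-1, and feed daily.
4. Passage the flat outgrowths as small clumps onto fresh MEFs.
5. Stain for OCT4, SOX2 and NANOG, and test differentiation into all three germ layers.

Report efficiency as the number of embryos yielding cultures divided by the number plated. You do not need another feeder line.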